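An immunologist would naturally assume that an antibody which distinguishes two receptor variants on donor cells will do so on engineered ones. Yet MEM154, which recognises the V form of CD16A, can barely stain engineered cells carrying that very form, probably because they display much less of it.

Biochemists have a similar difficulty with CORVET, a yeast complex that ties membranes together. On artificial vesicles made to suit a less demanding relative, it seems dead. It needs far more of one signalling lipid. In both cases, too little of something makes a real property appear missing.

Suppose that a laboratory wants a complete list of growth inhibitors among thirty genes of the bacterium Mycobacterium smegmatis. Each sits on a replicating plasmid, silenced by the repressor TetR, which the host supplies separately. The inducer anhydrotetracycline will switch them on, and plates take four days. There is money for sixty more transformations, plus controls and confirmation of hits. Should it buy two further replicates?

Replicates would all test at the same strength, and a response below threshold stays there however often it is measured. The gene's protein, like the receptor or the lipid, may simply be too scarce. The list would be reproducible and too short.

The inducer does not always overcome TetR completely, even at higher doses or with less repressor. Spend thirty transformations on putting every plasmid into cells without TetR, and thirty on checking that the same DNA transforms uninduced TetR cells normally. In the repressor-free cells, missing colonies are the signal: expect inhibitors to yield a thousandth of the empty plasmid's count or less, and other genes roughly a tenth or more. Retest anything near or below a hundredth, and list every gene that either assay reproducibly flags.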